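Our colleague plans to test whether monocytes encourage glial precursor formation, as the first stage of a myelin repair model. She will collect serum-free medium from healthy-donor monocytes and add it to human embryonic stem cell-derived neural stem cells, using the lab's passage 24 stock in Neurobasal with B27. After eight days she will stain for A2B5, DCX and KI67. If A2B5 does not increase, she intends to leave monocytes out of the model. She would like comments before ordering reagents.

The plan needs a different base medium and younger cells, because either current choice could leave A2B5 flat.

In at least one line of this kind, monocyte-conditioned medium raises the A2B5-positive and DCX-positive fractions in KnockOut DMEM/F-12 with B27, while neither moves in Neurobasal with B27. KI67 falls in both, so she could see a convincing effect on proliferation and assume that there was nothing else to find. Changing the base alone is not enough, since that line gives the A2B5 rise below passage 10 but lacks it at passages 20–30, even though DCX still responds.

We recommend the following procedure.

1. Thaw cells below passage 10. Use KnockOut DMEM/F-12 with 2% B27, 2 mM GlutaMAX and 1% antibiotic/antimycotic. Keep matching Neurobasal wells on the first plate, since her line may behave differently.
2. Incubate 2 × 10^5 CD14+ monocytes per 200 µl for 48 hours in KnockOut DMEM/F-12 with 2% StemPro Neural Supplement, 2 mM GlutaMAX and 1% antibiotic/antimycotic. Add no serum, EGF or FGF2. Incubate cell-free medium alongside, and check monocyte viability at collection.
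3. Treat the stem cells with 5%, 12.5% and 25% conditioned medium or matching cell-free medium. Include a known differentiation inducer in each base.
4. Replace 80% of the medium on day 4 and stain on day 8.
5. Count all cells as well as positive cells, because poorer growth or survival of other cells can inflate the A2B5 fraction.

A rise would indicate an early glial response, and myelinating ability would need its own assay. If only one base responds, she should use it and report the dependence. If neither does, she can accept a negative for these conditions provided that the inducer works and the monocytes are viable.

She should order KnockOut DMEM/F-12, retrieve an early vial and keep monocytes in the model until that plate is read.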